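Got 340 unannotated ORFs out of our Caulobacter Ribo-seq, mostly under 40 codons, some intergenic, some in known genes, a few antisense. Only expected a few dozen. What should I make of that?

A few hundred candidates is normal for bacterial Ribo-seq, and annotations miss many short ORFs, so 340 doesn't suggest anything went wrong. Expect a mix of real translation and false calls, with a convincing subset that may be close to your few dozen.

I'd collapse calls sharing a stop codon, require roughly 10 to 20 footprints in each replicate, then sort by context:

1. Intergenic calls are your best prospects. Look for coverage that begins at the start and falls after the stop, and exclude tRNAs, rRNAs and spillover from neighbors. Don't require a Shine-Dalgarno site, since many Caulobacter genes lack one.
2. Antisense calls need a transcript in stranded RNA-seq. Distrust any that faintly mirror a highly expressed gene opposite.
3. Internal calls are the weakest, because pauses in the host gene mimic starts. Set them aside unless you have initiation profiling, such as with retapamulin. In-frame ones may be alternative or misannotated starts.

Compare the survivors' footprint lengths with those of known genes, which helps expose protected structured RNA. Also check the latest NA1000 annotation, since it includes small ORFs from earlier profiling, and look for conservation in relatives.

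Then tag ten or so of the best, with start codon mutants as controls. Mass spec can add support, but often misses proteins this small.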